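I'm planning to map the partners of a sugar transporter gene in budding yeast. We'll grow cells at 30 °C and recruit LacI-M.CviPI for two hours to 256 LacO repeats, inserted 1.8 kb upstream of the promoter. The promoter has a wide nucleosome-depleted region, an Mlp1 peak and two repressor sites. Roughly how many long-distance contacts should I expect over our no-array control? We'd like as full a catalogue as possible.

Your estimate depends on the fact that the recording enzyme will sit very near a point where the chromosome is held. A recorder of this kind marks only what it meets. With little slack between it and the fastening, it probably sweeps a small volume, whereas a longer tether lets it collect marks from many neighbours over time.

Here the Mlp1 peak indicates attachment to a nuclear pore, and the slack is just 1.8 kb of chromatin. Expect perhaps ten to thirty long-distance contacts, where a better placed array might give one or two hundred. Those sizes are particular to this yeast assay, and will vary with the locus. Your catalogue would probably omit most of the detectable partners, yet the experiment would look healthy, because methylation around the array stays strong.

Viewpoints within about 3 kb of a pore attachment site undercount distant contacts by several-fold to more than tenfold, so move yours before building the strain. Choose an insertion about 7–9 kb from the promoter's peak, and look in both directions to make sure that you haven't landed beside another one. Treat that range as a working choice, but don't go much farther, since the partners then increasingly lie away from pore sites. Keep your repeats, induction time and control, and report the distance from array to peak alongside the final count.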